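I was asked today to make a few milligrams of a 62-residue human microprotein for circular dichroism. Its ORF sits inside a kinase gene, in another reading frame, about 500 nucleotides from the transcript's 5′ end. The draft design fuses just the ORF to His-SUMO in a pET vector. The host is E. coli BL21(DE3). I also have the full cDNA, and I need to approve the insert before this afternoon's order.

Does the insert need any of those 500 nucleotides? I would worry about dropping them if I were transfecting a plasmid into human cells and relying on the microprotein's own start. There, the small ribosomal subunit loads at the cap and scans, and it can pass over an internal ORF's AUG when only the Kozak context has been kept. Native upstream sequence sometimes helps enough to outweigh the extra AUGs it brings.

But this protein will be made in E. coli. Its ribosomes will find the start by pairing with the vector's Shine-Dalgarno site, with no scanning from a cap. They will initiate at the beginning of His-SUMO and reach my ORF already elongating. The human leader has no job to do, and putting it between the tag and the ORF could add unwanted residues or a stop codon.

I'll approve the ORF-only insert once I've checked the fusion frame, stop codon and rare codons. Then I'll run a small induction, examine the soluble and insoluble fractions, and scale up.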